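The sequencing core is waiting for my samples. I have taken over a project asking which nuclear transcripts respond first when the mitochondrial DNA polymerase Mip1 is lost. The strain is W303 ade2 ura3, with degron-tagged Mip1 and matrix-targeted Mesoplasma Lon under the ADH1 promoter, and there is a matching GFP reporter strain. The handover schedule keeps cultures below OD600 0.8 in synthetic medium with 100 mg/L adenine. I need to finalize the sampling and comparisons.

What stands out is an ade2 strain kept growing in abundant adenine. This protease causes detectable loss only when adenine becomes limiting and growth slows, despite its constitutive promoter. On that schedule I would probably sequence cells that still contain Mip1. Early responses require a defined start, so I will use a shift.

1. I will make the base medium from 0.67% yeast nitrogen base without amino acids, leucine at 380 mg/L, every other standard amino acid and uracil at 76 mg/L each, and para-aminobenzoic acid at 7.6 mg/L.
2. Cultures will grow at 30°C and 180 rpm with 2% glucose and 50 mg/L adenine. At OD600 1.2–1.5, I will take the uninduced sample.
3. I will wash the cells and bring them to about OD600 3 with 1% glucose and 0–2 mg/L adenine, keeping one portion in high adenine.
4. I will collect RNA and protein hourly through about four hours. Loss should appear at two to three hours.
5. I will watch for reddening and image the reporter against time-matched controls without protease or degron. The pigment glows in the mCherry channel, and untagged GFP gets brighter, so either could mislead me.
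6. Before submitting RNA, I will blot for Mip1. The adenine effect is unexplained and known largely from GFP imaging, so my target's timing may differ.

The shift itself will change many transcripts, which rules out a simple before-and-after comparison. I need protease-free and protease-only strains shifted and sampled identically.

ADH1-level protease also alters nucleoids and mildly impairs respiratory growth. For this functional question, I should put the targeted protease in place of the PIM1 coding sequence and confirm that the weaker depletion suffices. The protease-only control stays, because Cox2 and mitochondrial DNA levels can still move.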